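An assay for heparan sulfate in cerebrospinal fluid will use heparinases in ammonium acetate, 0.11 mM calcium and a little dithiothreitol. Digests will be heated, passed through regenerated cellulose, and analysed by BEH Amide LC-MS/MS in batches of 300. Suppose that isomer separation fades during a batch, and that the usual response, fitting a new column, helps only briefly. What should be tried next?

When a replacement part fails like its predecessor, examine what is being fed to it. Cleanup removes only what it is designed to catch, and a minor ingredient that escapes is delivered afresh with each injection.

This preparation removes protein but lets dissolved calcium through. The concentration looks harmless, yet BEH Amide is reported to deteriorate quickly at just this level when EDTA is left out. Calcium is the presumed cause, though this is unproven. A third column would probably go the same way, with merging isomers overstating the amounts present.

The next thing to try is excess EDTA, whose purpose is to preserve the separation even though heat already stops the enzymes. Bring every finished digest, calibrator and blank to 2.5 mM, heat for 10 minutes at 95 °C, centrifuge and filter as before. Start on a fresh column conditioned with processed pooled matrix, and monitor peak width and resolution, which should now hold steady. If EDTA substantially suppresses the signal, divert its elution window to waste or lower the dose while maintaining an excess.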